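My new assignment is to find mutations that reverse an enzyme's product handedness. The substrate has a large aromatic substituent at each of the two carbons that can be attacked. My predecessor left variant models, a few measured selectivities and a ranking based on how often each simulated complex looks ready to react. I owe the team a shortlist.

Those substituents make me distrust the ranking. Their clashes and orbital alignment may matter only once the bond is forming, so counting poses could perform at chance regardless of sampling. I won't discard anything on that basis.

I'll compute both competing transition states in DFT clusters of roughly 300–350 atoms, including dispersion, zero-point energy and solvation. My shortlist will favor variants whose unwanted transition state lies well above the wanted one, using ee ≈ tanh(gap/2RT). Since evidence is limited, I'll first reproduce known variants of each handedness and treat small gaps as unresolved.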